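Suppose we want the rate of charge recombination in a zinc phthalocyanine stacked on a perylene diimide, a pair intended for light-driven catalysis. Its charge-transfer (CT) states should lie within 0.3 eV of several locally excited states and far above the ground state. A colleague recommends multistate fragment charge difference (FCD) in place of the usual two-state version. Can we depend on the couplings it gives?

With two-state FCD alone, a strong dependence on the scheme can pass unnoticed. In a similarly crowded donor–buckybowl complex, some two-state recombination couplings are tens of times to a hundred times their multistate counterparts, despite the distant ground state. That means three to four orders of magnitude in rate. Separation couplings move far less, so their agreement offers no reassurance.

The multistate treatment is practical, but whether it lands nearer the true coupling is less certain. Findings also vary among laboratories, so test the dye pair itself.

Form the donor-minus-acceptor charge matrix over the ground state and all low-lying local and CT excitations. Diagonalize it, and sort the eigenvectors into neutral and CT blocks by their eigenvalues, near 0 and ±2. Transform the Hamiltonian to that basis, rediagonalize each block, and read the couplings between blocks. Repeat with a few additional states, and obtain two-state values from the same calculation.

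For this catalyst, keep each two-state coupling on which all three treatments agree. Elsewhere, start from the multistate value and quote the spread in rates.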